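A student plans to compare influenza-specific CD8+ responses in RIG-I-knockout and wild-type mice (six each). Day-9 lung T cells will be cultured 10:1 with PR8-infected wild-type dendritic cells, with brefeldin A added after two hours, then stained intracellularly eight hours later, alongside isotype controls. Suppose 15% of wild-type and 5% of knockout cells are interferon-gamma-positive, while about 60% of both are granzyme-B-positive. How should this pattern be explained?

Granzyme B is found in far more cells than interferon-gamma, even in wild-type mice, and this reflects how the two proteins are made. Effector CD8+ cells store granzyme B in granules, so cells from an infected lung on day 9 already contain it before culture. Interferon-gamma is produced mainly on fresh stimulation and accumulates while brefeldin A blocks secretion.

This matters because the two stains answer different questions. Interferon-gamma largely identifies cells responding to the infected dendritic cells, whereas granzyme B records earlier activation, including that of bystanders and of influenza-specific cells that were not triggered in the dish. The 60% would probably be similar with no restimulation at all. Isotype controls cannot reveal this, because the staining is real. Equal granzyme B therefore does not establish equal numbers of virus-specific cells or intact killing.

Assuming the difference is consistent across mice, the knockouts have about one-third the frequency of interferon-gamma responders, despite a similar proportion of granzyme-containing cells. Since both groups receive wild-type dendritic cells, the difference lies in the T cell populations recovered from the mice. There could be fewer influenza-specific cells, or similar numbers that produce cytokine poorly.

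To distinguish these, the student should count influenza tetramer-positive cells per lung and include uninfected dendritic cells as a baseline. Antigen-induced CD107a staining or a killing assay is needed before claiming that cytotoxic function is spared.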